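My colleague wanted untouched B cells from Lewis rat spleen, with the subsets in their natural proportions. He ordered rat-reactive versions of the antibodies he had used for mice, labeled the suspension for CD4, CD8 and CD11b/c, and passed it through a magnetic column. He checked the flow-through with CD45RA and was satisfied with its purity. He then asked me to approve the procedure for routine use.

A flow-through consists of whatever the antibodies failed to capture, and its purity says nothing about wanted cells left on the column. In rats, unlike mice, most marginal zone B cells bear CD4, nearly half at roughly T-cell intensity. His column could therefore retain half or more of them while passing follicular cells, and still deliver very pure B cells. The marginal zone cells that escaped would tend to be CD4-low.

I asked him to replace anti-CD4 with anti-CD3 or anti-TCRαβ, keep CD11b/c, and remove any remaining contaminants by sorting on a positive B-cell marker. Before separating again, he should try each cocktail antibody on whole splenocytes and reject any that stains either B-cell subset. He can gate marginal zone cells as CD45RA-positive and HIS57-bright.

Because the loss is predicted from staining and has not been measured directly, I also requested recoveries. For each subset, he should divide the absolute number collected by the number loaded. I will approve the procedure once marginal zone and follicular recoveries are comparable.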